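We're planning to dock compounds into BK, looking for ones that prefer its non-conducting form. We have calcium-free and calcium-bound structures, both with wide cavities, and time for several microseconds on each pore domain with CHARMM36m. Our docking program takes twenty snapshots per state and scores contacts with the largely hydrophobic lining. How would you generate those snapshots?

You'll be labelling each ensemble by function while building it from a static structure. If sampling is confined near the starting coordinates, and the function emerges only after they relax, every snapshot carries the wrong label.

The tempting recipe, fixing the backbone and sampling side chains, does that here. Calcium-free BK remains wet and conducting until its inner helices move closer and turn hydrophobic groups toward the axis. You'd be comparing two conducting pores, and could miss compounds that fit the tighter, drier one.

A restrained backbone leaves this pore effectively open, so take your snapshots from free simulations. Give both structures about 50 ns restrained, then at least 200 ns unrestrained without voltage, until cavity water and geometry stop drifting. Follow with five unrestrained 1 µs replicas at 300 mV in 1 M KCl, checking that calcium-free hydration and current are far below the open values. Ten to thirty remaining waters are acceptable. Choose relaxed frames with intact tetramers and lipid-free cavities, and label that set non-conducting, as it isn't proven to be the physiological closed state.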